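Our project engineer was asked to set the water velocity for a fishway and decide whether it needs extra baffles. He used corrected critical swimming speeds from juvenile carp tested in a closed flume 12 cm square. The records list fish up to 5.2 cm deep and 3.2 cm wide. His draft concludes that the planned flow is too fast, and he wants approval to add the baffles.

Approving this could buy unnecessary baffles, because the underlying speeds may be over a fifth too low. The fish's frontal area, πdw/4 for depth d and width w, is 13 cm², or 9% of the flume. Neither meeting the 10% convention nor clearing the tail prevents confinement from hampering swimming, and corrected values retain most of the bias.

Remeasure near 2% blockage, with a side of √(13/0.02), about 26 cm, then recalculate the fishway velocity. Keeping under 5% with 17 cm is a precaution without direct evidence, so benchmark it against 26 cm before designing from it.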